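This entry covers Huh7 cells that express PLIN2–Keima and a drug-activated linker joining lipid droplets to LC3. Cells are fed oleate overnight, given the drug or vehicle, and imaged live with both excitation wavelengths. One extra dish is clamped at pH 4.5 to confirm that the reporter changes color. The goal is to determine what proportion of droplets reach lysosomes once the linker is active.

1. Identify LAMP1-enclosed droplets in three dimensions in each condition. Lipid loading can weaken lysosomal acidification, hiding delivery most after induction, and the clamp cannot reveal this.

2. Using one ratio cutoff, measure the positive fractions of enclosed (s), free (b) and all (p) droplets, because the undercount's size is unknown.

3. Report (p − b)/(s − b) to correct for missed droplets. If s approaches b, report enclosure counts.

4. Measure surface LAMP1 and triglyceride release over six serum-free hours, because exocytosis removes delivered droplets from view.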